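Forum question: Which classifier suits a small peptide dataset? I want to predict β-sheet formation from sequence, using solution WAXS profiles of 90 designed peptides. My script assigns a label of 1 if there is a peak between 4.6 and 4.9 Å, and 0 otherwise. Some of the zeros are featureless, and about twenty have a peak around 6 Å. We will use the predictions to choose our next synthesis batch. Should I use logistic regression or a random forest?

Best answer: Fix the labels first, because either model would learn to predict a reflection. Peptides can form β-sheet fibrils without a 4.8 Å peak, so your model could steer you away from perfectly good sheet formers. The signal around 6 Å may come from sheets stacked in another arrangement, even though you usually see 8–12 Å quoted.

Change the unverified zeros to "unresolved," and test those twenty first. Remove trifluoroacetate and measure amide I infrared spectra in D₂O, reproducing each scattering sample's age, concentration, acidity and counterion. Assign 1 where there is a strong, narrow band near 1620 cm⁻¹, and confirm fibrils by cryo-electron microscopy. An accompanying 1650 cm⁻¹ component does not cancel that label. Assign 0 where the β-sheet band is absent. Keep the WAXS pattern in a separate packing column.

Don't simply flip all twenty to 1. The stacking assignment is tentative, and the evidence covers few peptide families. Leave unresolved samples out of training, then compare your classifiers by cross-validation and see whether the synthesis shortlist changes when those samples are included with either label.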